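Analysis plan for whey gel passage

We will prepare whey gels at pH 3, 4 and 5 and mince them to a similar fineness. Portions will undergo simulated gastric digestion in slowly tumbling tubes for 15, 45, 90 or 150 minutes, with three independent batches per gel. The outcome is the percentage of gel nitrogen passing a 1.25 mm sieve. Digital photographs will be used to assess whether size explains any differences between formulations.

The primary size measure will come from undisturbed digesta. Sticky pH 3 mince may persist as clumps that the sieve retains, even when its fragments match those of a freely passing gel. Diluted or undigested samples would conceal this.

At each time, a dedicated tube will be poured gently into a dish and photographed immediately without dilution, staining, rinsing or brushing. Particles moving together on tilting will form one object, and watershed splitting will be disabled. We will report the area share in objects with d = 2√(area/π) above 1.25 mm.

The same material will then be dispersed and rephotographed. An intact-to-dispersed ratio of area-weighted median diameters above one, beyond replicate scatter, will suggest clumping. The pH 5 gel, if nonsticky, will indicate accidental overlap.

A parallel tube will be sieved with uniform, minimal rinsing. Passage, calculated as 100 × blank-corrected filtrate nitrogen / initial gel nitrogen, will be compared with both image sets. Free amino groups and pH will help distinguish clump separation from proteolysis. Because paired imaging lacks validation, a pilot will precede the main runs.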